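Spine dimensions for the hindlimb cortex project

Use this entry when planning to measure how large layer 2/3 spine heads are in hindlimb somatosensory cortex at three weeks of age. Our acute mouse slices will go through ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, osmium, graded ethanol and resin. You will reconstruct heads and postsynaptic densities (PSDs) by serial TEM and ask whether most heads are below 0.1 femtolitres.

1. Answer the question from raw values, then again with head lengths and widths ×1.22 and volumes ×1.81. Heads prepared this way are about a fifth slimmer than high-pressure frozen heads, enough to nearly halve a volume.

2. Leave PSDs alone, because their lengths agree between preparations.

3. If the answer holds, report raw values and finish, since the choice makes no practical difference.

4. If it changes, split fresh tissue from several mice between fixation and freezing, and compare each mouse's median head areas blind. Labs disagree on this effect, so we need our own figure. Keep raw values if the medians match closely, and add mice if the pattern is unclear.

5. Given a consistent shift, find the area multiplier k that best matches fixed to frozen distributions by χ². Use √k for lengths and its cube for volumes, since area goes as length squared.

Is this sure to give truer sizes? No. It is a workable match to frozen tissue, but frozen heads may be swollen, just as fixed ones may be shrunken. Whenever you rescale, publish the uncorrected answer alongside.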